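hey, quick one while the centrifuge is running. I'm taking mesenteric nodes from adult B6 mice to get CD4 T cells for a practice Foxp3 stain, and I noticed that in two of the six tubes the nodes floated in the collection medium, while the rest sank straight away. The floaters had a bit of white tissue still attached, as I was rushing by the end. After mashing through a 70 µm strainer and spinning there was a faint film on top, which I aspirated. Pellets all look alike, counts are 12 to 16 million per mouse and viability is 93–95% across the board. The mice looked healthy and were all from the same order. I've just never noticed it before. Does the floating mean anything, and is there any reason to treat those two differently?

Nothing is wrong, and you can treat all six the same. The white tissue was mesenteric fat, which is buoyant enough to float a node, and the film was lipid released by mashing. Aspirating it was right, and your matching counts and viability show that you recovered the nodes and the cells are healthy.

If any film remains after this spin, take it off and move the resuspended pellet to a fresh tube. Otherwise, go straight on to your Foxp3 stain with one to two million cells each, adding the fixable viability dye before fixation. Next time, a quick roll on damp paper towel will pull most of the fat off the nodes.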